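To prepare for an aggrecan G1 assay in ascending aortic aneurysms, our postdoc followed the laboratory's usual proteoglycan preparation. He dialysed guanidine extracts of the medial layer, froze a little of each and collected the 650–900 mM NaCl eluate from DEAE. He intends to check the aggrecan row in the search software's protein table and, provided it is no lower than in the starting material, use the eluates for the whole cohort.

That check could approve the wrong sample. A protein total combines domains that move in opposite directions: in this eluate G1 falls while G3 tends to rise, so the sum can look unchanged.

Aneurysmal media contains cleaved G1 that has lost the glycosaminoglycan-rich region and comes off DEAE early. The proteoglycan share of the signal increases only about threefold, which does not cover the loss. He should therefore plan to assay G1 in the frozen starting material.

To confirm the choice, he should deglycosylate and trypsinise matched samples identically, inject equal peptide amounts, sum intensities in 50-residue bins and plot log2(eluate/extract) along aggrecan. The ratio is roughly the recovery of molecules containing a peptide divided by the recovery of total protein. If he kept 12% of the protein and 4% of G1, for example, he would get a third of the signal.

The supporting evidence is limited, so only this pilot can size the loss for his peptides. The eluates remain useful for glycosaminoglycan-bearing forms, with G1 and G3 reported separately.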